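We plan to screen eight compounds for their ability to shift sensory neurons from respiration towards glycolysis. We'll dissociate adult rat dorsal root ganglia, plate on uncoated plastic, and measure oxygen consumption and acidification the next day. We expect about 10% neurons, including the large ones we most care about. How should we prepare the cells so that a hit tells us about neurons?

You will be taking one reading from a mixture in which your cells are few but big. Each population contributes its number multiplied by its activity per cell, so a census can badly understate a minority's part in the total.

Here, counting cells and assuming that glia are highly glycolytic could persuade you that half the acidification is theirs. You would then purify, adding handling and risking your large neurons.

In overnight cultures like yours, however, non-neuronal cells can contribute minimally to acidification as well as oxygen consumption, probably because they are so much smaller. The evidence is limited, so verify this before screening. Shortly after plating, wash some sister wells repeatedly with medium. Most neurons come off, while the other cells cling to the plastic. Next day, assay washed and mixed wells together with identical injections. Stain with NeuN and DAPI to confirm that plenty of non-neuronal cells stayed, and scale their rates to the number present in mixed wells. If their share of each readout is too small to explain a hit, screen the mixed culture without purifying it.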